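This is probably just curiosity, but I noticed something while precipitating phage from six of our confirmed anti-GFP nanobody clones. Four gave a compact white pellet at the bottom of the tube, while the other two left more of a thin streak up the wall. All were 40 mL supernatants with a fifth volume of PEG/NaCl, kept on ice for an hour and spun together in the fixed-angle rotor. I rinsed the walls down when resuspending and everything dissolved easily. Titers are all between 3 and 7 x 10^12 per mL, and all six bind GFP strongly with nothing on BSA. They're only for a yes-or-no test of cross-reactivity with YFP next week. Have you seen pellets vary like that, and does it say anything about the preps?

That variation is common with PEG precipitations, and your preps sound fine. In a fixed-angle rotor, the precipitate hits the outer wall and then slides toward the bottom. Whether it gathers into a pellet or stays as a streak depends on small differences in the tube surface, the size of the aggregates and how much cell debris comes along, so appearance is a poor guide to yield.

The only real risk with a streak is leaving it behind, and rinsing the walls took care of that. Your titers are within about twofold and all six bind specifically, so there's no reason to redo anything. Keep them at 4°C and test them against YFP next week at the dilution that worked before, with GFP and BSA wells on the same plate.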